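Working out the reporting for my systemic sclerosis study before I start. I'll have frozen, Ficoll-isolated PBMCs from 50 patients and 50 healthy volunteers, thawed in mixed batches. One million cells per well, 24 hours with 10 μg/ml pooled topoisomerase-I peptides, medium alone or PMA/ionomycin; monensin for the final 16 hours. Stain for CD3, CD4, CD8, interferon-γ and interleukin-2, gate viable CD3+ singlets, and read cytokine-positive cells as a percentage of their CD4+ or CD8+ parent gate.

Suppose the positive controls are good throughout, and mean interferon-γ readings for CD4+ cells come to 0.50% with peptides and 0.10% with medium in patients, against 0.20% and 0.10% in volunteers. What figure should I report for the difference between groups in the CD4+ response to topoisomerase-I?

The quantity you want is the response attributable to the peptides, so each donor's medium value should come off their peptide value first. On your means, that leaves 0.50 − 0.10 = 0.40% in patients and 0.20 − 0.10 = 0.10% in volunteers.

One thing worth considering is whether patients and volunteers have different CD4:CD8 ratios. That would matter if you expressed responders as a share of all T cells or per well, since more CD4+ cells would then look like a greater response. Your denominator is the CD4+ gate itself, so that arithmetic effect drops out. A lower CD4 count would reduce precision, but would not by itself bias the percentage. Differences in memory composition within the gate might help explain the result, but it would remain a real difference in responder frequency among CD4+ cells.

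The other concern is that patient cells might be more activated at baseline, or tolerate freezing differently. To explain the gap, background would have to be 0.30 points higher in patients, yet it is identical in the two groups. Mixed thaw batches, viability gating and good positive controls also make a handling artefact large enough to produce a fourfold difference unlikely.

I would report a difference of 0.30 percentage points in the background-subtracted frequency of interferon-γ-positive CD4+ T cells, with 0.40% in patients against 0.10% in volunteers. That is about 3,000 additional responding cells per million CD4+ cells. Give it with a confidence interval calculated from the donor-level subtracted values, keeping any negative values rather than setting them to zero. You can add that the net response is fourfold higher, but keep the absolute difference as the main figure and describe it as the interferon-γ response to this peptide pool.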